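A substance supplied in great excess can influence an experiment through effects too weak to notice at lower levels.

Phosphate buffer is one example. In mildly acidic broth, a concentration that bacteria tolerate by itself can turn an organic acid from a growth stimulant into an inhibitor, possibly through added ionic strength. The acid then receives all the blame.

DMSO is another. Some enzyme assays report product by its ability to dislodge a dye from a molecular container. Routine amounts of this solvent, despite binding poorly, dislodge the dye first, and an active enzyme gives an almost flat trace. Both results reflect the background as much as the subject.

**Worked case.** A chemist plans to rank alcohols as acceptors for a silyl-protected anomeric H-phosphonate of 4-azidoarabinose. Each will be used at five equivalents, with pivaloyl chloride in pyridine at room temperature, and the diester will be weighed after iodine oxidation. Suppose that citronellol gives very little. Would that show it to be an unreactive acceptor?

Every flask shares a bulk component, so the screen cannot separate its effects from those of the alcohols. Like the buffer, pyridine is never varied. Like DMSO, it competes by numbers, although here it forms a covalent bond. It can displace the activated phosphorus group from the sugar, producing much N-glycosyl pyridinium salt. A low yield could therefore condemn a usable alcohol.

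The screen should be run in 2,6-lutidine, whose methyl groups hinder attack at carbon. Use 2.5–4.5 equivalents of pivaloyl chloride, and track each coupling by ³¹P NMR for about 22 hours. Exclude pyridine from the oxidation too, using iodine in 50:1 lutidine/water at 0 °C. Judge citronellol against about 40% for simple primary alcohols and 25–45% for terpenols.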